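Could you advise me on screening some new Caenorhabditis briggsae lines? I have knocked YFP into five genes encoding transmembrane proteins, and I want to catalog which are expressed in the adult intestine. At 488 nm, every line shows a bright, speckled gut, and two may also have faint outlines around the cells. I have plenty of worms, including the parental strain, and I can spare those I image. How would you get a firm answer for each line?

Those speckles are probably gut granules, which fluoresce without any tag and could make all five lines look positive. In C. elegans, brief heating nearly abolishes their signal at 488 and 561 nm while generally sparing membrane-anchored YFP. I cannot vouch for C. briggsae, so start with your parental strain.

Rinse young adults in S medium without levamisole, remove most of the liquid, and add about 1 ml of 95°C water. Cool promptly and return them to S medium. Try times from a few seconds to a minute, and keep the shortest that works.

Image these beside live siblings on the same day at identical settings. Using mean gut intensities in the parent, check that (fixed − background)/(live − background) is far below one.

Then fix the tagged lines and score the signal that exceeds the fixed parent. For each line, compare brightness and pattern with live worms in granule-free areas before trusting a negative. Any soluble, peripheral membrane, nuclear interior or mitochondrial reporters should be imaged live, as should lumen shape.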